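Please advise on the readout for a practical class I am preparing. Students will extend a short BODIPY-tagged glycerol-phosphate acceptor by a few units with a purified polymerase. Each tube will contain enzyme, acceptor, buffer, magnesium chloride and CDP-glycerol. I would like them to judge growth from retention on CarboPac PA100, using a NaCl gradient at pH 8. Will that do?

The usual approach is to read later peaks as longer chains, and its flaw appears when galactose alternates with glycerol-phosphate on a short acceptor. Their opposite shifts then roughly cancel and hide extension. Your tubes contain CDP-glycerol as the only donor, so no galactose is added and the product is a glycerol-phosphate homopolymer. These elute later as they grow on your column. Go ahead as planned: have the students inject the starting acceptor and their reaction, overlay the traces, and score the later peaks as extension.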